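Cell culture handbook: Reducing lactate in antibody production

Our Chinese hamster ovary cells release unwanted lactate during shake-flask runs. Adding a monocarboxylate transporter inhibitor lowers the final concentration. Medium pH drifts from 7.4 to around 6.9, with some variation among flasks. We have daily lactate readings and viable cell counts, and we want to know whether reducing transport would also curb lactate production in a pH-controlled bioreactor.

The half-unit drift in medium pH matters most. It could lower intracellular pH (pHi) by roughly 0.3, enough to slow glycolysis substantially, so the apparent benefit might disappear under pH control.

1. Repeat with strong buffering and matched density, reading pHi with a calibrated ratiometric dye. The drug itself may acidify cells, so favour doses that do not.
2. Determine permeability, because dose cannot predict it. With inhibitor present throughout, apply 30 mM lactate for five minutes, then withdraw it quickly. Multiply the initial pHi slope by separately measured intrinsic buffering capacity. Divide by [H⁺]in[lactate]in, taking internal lactate as 30 mM × 10^(pHi − bath pH).
3. Sample for about 16 hours and use the settled production rate per cell, because lactate accumulating inside can overcome partial inhibition.
4. Compare fractional changes in rate and permeability. Matching decreases at unchanged pHi support export limitation, while a preserved rate shows compensation.
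5. Test tolerance to added lactate and recalibrate these estimates. They come from a few cancer lines, and compensation is inconsistent across laboratories.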